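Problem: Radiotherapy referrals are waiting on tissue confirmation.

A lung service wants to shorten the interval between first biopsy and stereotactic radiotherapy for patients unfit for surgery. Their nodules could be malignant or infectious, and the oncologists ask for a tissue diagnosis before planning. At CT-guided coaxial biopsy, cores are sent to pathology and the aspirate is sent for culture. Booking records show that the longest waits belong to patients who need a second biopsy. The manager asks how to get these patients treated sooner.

Likely cause: Cores sometimes fail or sample only the tissue beside a tumor. The aspirate may contain the missing cancer cells, but nobody looks for them when it all goes for culture.

Main fix: Make a cell block from part of every such aspirate. It is less sensitive than cores, but catches different cancers, and adding it may cut missed malignancies by about half.

1. Agree on minimum volumes with pathology and microbiology. There is no established ideal split.
2. Place two or three cores in 10% formalin and request organism stains.
3. Remove the gun and check the introducer's position against the initial images. Bleeding can enlarge the apparent target, and blood and necrosis hide tumor cells.
4. Connect a 10 mL syringe to the introducer and aspirate before removing it. Try even after failed coring, if the patient is stable.
5. Keep microbiology's share sterile and unfixed. Inoculate a mycobacterial/fungal bottle if the laboratory accepts this, reserve fluid for PCR where tuberculosis is plausible, and add an anaerobic bottle for suspected bacterial infection. Negative results do not exclude infection.
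6. Put the rest in formalin for paraffin embedding, however good the cores look. This block can also supply immunostains.
7. Refer on malignancy in either specimen. Keep investigating a suspicious nodule after benign pathology or a positive culture, because cancer and infection can coexist.

Verification: Log each specimen's result separately. Establish final diagnoses by surgery, repeat biopsy, microbiology or about two years of follow-up. Added yield equals cancers found only by cell block divided by all confirmed cancers. Count inadequate specimens from cancers as misses.

Limits: The evidence is retrospective, from a single center with on-site cytologists, and may not carry over to ground-glass nodules. Extra cores remain a reasonable alternative. Any added risk from aspiration is unmeasured, so track pneumothorax, chest drainage and hemoptysis.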